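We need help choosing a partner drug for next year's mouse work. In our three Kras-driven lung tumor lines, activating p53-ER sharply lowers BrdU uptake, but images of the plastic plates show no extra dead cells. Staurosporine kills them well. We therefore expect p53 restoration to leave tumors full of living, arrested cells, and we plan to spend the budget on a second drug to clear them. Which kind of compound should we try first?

Choosing now could build the project on a false "arrest only" result, and lead you to credit a partner drug with killing that p53 achieves alone. Lines like yours can survive p53 restoration on plastic yet undergo apoptosis in matrix and in tumors. Staurosporine says nothing about whether plastic permits that particular death.

First repeat the experiment in 3D, keeping monolayers for comparison. Embed each line in cold 3:2 Matrigel and medium, set it at 37°C, add medium, and allow 48 hours for colonies to form. Give 100 nM 4-hydroxytamoxifen or vehicle daily, including fusion-free controls. At 72 hours, stain intact gels with calcein AM and ethidium homodimer, and calculate dead / (live + dead) across several planes. Use parallel gels for cleaved caspase-3 and BrdU.

If both death markers exceed vehicle, including outside colony centers, screen partners in gels for killing beyond that of p53 alone. The format effect rests on one mouse model, with mixed results elsewhere, so check your lines and stain pilot tumors for TUNEL and Ki67 before committing the budget.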